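Lipid analysts might reasonably expect a hexane wash to remove fat and leave their ceramides in the methanol below. In fact, some ceramide leaves too, and more as the methanol gets wetter, probably because it becomes a poorer solvent for them. Whenever one layer is discarded, a change in partitioning can pass for a change in quantity.

Apply this to a protein problem.

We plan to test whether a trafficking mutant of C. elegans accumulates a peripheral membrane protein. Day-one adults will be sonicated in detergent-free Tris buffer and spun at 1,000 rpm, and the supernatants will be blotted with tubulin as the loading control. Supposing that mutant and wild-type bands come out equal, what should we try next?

This plan also divides the sample and reads one side.

| Lipid cleanup | Worm preparation |
|---|---|
| Methanol layer | Supernatant |
| Discarded hexane | Pellet, including membranes |
| Water content alters the split | Genotype may alter the split |

If the mutant's extra protein sits on sedimenting membranes, equal bands would conceal real accumulation, and a correct hypothesis would be dropped. The match fails in one useful respect. A lipid standard of the same class follows its target and corrects the loss, whereas tubulin need not follow this protein.

Even 1,000 rpm can pellet shares so different between genotypes that the supernatant comparison is wrong by twofold. The next experiment should therefore account for all the protein. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth uncleared. Repeat the usual preparation alongside, resuspend each pellet to its supernatant's volume, and load equal volumes. A higher uncleared total shows accumulation, while a higher pelleted share with an unchanged total shows redistribution.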